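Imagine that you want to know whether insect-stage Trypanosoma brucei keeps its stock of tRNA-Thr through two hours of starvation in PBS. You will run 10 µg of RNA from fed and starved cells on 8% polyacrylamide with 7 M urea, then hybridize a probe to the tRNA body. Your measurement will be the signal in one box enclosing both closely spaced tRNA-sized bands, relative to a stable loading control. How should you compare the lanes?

Now, there is an occasion when this gel will fool you. In these starved cells, tRNA-Thr that has lost its 3′ CCA runs above the intact molecule, even though it is three nucleotides shorter. If you wanted the trimmed fraction and called the lower band trimmed, you would get the answer backwards. For that question, you would try assigning the bands by their 3′ ends first.

But look at what we are measuring today. Our box contains both bands, and the body probe recognizes both forms. A molecule that loses its tail moves from one part of the box to another and still gets counted. Upper plus lower is the same number whichever name you give to each, so a ligation test would add nothing to this comparison.

Use an exposure that is not saturated, draw the same box in each lane, and subtract the local background. Divide each total by its loading control, then divide the starved value by the fed value. Go ahead and report that ratio as the relative amount of total tRNA-Thr.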